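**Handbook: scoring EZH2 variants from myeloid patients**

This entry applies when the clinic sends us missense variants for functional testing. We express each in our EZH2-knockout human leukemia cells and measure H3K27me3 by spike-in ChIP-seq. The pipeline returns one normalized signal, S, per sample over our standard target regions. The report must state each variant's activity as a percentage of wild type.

1. Include a catalytically dead rescue, such as Y731F (check isoform numbering). Knockout can raise EZH1, while active and inactive rescues both lower it, so this arm shares the variants' background.
2. Confirm matched expression and PRC2 assembly, because failed constructs may leave EZH1 high.
3. Report 100 × (S_variant − S_dead)/(S_WT − S_dead) per replicate. Subtracting empty vector would also remove its apparent compensation, underrating weak variants.
4. Score empty vector separately and blot EZH1, because the supporting evidence is correlative and limited to one line.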